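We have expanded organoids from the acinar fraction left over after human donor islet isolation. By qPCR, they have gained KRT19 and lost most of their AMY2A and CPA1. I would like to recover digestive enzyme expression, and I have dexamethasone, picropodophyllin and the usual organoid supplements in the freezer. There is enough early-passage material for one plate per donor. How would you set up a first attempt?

Build the plate around removing both drugs on day 4. In organoids derived from mouse acini, dexamethasone and picropodophyllin trigger redifferentiation early but restrain enzyme expression later, so feeding them until harvest sacrifices much of the late rise. Human cells are untested, which makes this a starting schedule that you must verify.

1. Make an EGF-free base from Advanced DMEM/F12, B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Supplement it with 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Take particular care to include the nicotinamide.
2. Feed your main wells on days 0 and 2 with base plus 10 µM dexamethasone and 0.2 µM picropodophyllin.
3. On days 4 and 6, exchange all their medium for base alone. Topping up would leave the drugs behind.
4. Include wells that never receive either drug and wells that receive both for eight days. In two further sets of pulsed wells, add back one drug each during days 4–8.
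5. Extract RNA on days 0, 4 and 8. Check FKBP5, TSC22D3 and SGK1 on day 4 to confirm that the steroid acted.
6. For AMY2A and CPA1 on day 8, calculate ΔCt as target Ct minus reference Ct. The fold benefit of removing each drug is 2^(ΔCt of add-back − ΔCt of pulse). Values consistently above 1 across donors support withdrawal.
7. Look for compact, grape-like clusters, and test whether ceruletide stimulates amylase release.

Let the enzyme transcripts decide which schedule you adopt. In mouse cultures, ductal and proliferation markers decline even when continued dosing is holding maturation back, so lower KRT19 or MKI67 would not settle the matter. Even if the schedule transfers, do not count on reaching the enzyme levels of fresh tissue.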